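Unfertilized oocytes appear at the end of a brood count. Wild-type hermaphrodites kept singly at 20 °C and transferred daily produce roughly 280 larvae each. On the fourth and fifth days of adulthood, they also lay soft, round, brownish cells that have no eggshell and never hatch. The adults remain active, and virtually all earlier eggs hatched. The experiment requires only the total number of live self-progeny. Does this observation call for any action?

No action is needed. These are unfertilized oocytes, which hermaphrodites normally lay as they run out of sperm. Each worm makes roughly 300 sperm before switching permanently to oocyte production, and uses nearly all of them. The eggshell forms only after fertilization, which explains why the late cells are soft. A brood of about 280, with virtually complete hatching, is what you would expect from healthy wild type at 20 °C.

Leave the oocytes out of the count, and do not record them as dead embryos. Keep transferring each adult until it has gone a full day without laying a shelled egg, then count the last plates two to three days later, so that any stragglers are included in the total.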